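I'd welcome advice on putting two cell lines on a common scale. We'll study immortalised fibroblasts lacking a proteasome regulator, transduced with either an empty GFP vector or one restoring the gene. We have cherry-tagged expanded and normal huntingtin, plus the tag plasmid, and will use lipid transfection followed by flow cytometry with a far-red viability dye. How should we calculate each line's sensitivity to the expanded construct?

Your obvious candidates for a reference both share something with the treatment, namely the work of overexpression. Whenever a comparator contributes to the readout, using it as zero throws away part of the answer. People measuring bacterial capture of non-infectious virus particles run into this. Particles missing the target protein can cling nonspecifically to the bacteria more than complete particles do, probably via sugars, and so make an oversized blank.

For you, the oversized blank would be death in the control transfections, and it could be confined to the line that degrades protein badly. A smaller denominator there would lift its score towards the rescued line's, disguising both the sensitivity and its reversal.

Normal huntingtin can be toxic specifically to cells with impaired proteostasis, and in those carrying a GFP vector, so can a plain fluorescent tag. Build your scale on wells given lipid without DNA. At 48 hours, divide the viable fraction for each of your three plasmids by the lipid-only fraction from the same line. Check the raw lipid-only figures too, since the reagent may affect the lines unequally. Trust a construct-to-construct ratio as a measure of overall sensitivity only after its denominator has scored near one in both lines.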